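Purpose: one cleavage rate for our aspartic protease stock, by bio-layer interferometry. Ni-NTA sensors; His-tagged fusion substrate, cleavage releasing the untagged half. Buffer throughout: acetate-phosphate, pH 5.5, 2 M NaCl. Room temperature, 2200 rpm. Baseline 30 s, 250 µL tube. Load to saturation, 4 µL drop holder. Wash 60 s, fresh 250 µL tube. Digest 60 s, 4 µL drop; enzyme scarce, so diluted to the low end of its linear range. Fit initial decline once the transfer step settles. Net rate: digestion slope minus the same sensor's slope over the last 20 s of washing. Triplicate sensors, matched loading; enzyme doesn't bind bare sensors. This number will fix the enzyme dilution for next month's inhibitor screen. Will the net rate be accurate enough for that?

I need the slope I subtract to equal what the sensor would have done in the digestion drop without enzyme. Enzyme binding to bare sensors is covered, and fitting after the transfer settles removes the optical jump. Matched loading should keep the available substrate comparable between sensors.

Subtracting a preceding slope works when the anchor is nearly permanent and the remaining drift is small and steady. Ni-NTA gives me that near pH 7.5 to 8, where histidines are unprotonated and coordinate nickel. At pH 5.5, much of the tag is protonated, so I expect intact substrate to leak off. The 2 M salt screens electrostatic interactions but won't restore that coordination. Each leaked molecule also removes its whole mass, while cleavage removes only about half.

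A constant leak would still subtract out. But loading to saturation leaves a mixture of weakly and firmly held molecules, and the weak ones leave first, so the loss should slow with time. The wash window is centred at 50 seconds, and the digestion fit perhaps 25 seconds later. If the leak had a one-minute time constant, purely for illustration, it would fall by about a third between them, and I would subtract too much.

The vessel changes too. Mixing in a 4 µL drop differs from that in a 250 µL tube even at the same rpm, which can alter how often released substrate rebinds. Evaporation from a small, salty drop could add drift of its own. The wash slope captures neither, so I can't be sure even of the direction of the total error.

Could cleavage simply swamp all this? With plenty of enzyme it might, but it has been diluted to the low end of its range. If the leak were as large as the cleavage slope, misjudging it by a third would shift the net rate by a third. Triplicates would share that bias and could agree beautifully, while the screen inherited the wrong dilution.

So I wouldn't rely on this net rate. I would run matched sensors through the identical loading and wash into a 4 µL drop of enzyme-free buffer, and subtract their slope over the same fitting window. That costs no enzyme, and I would set the dilution from that difference.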